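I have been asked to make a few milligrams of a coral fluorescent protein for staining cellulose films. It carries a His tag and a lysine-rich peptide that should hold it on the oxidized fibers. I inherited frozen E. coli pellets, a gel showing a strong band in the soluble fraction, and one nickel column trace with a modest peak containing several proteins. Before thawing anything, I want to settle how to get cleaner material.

A small, mixed peak can arise when most of the target runs through, leaving host proteins to dominate the eluate. Cationic fusions often do this despite being soluble, perhaps because the tag is masked. Digesting DNA and loading promptly could leave that loss untouched, so I will treat the crude lysate with sarkosyl.

I'll lyse in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Before any spin, nine volumes of lysate get one volume of 2% sarkosyl in that buffer, then 15–18 hours of gentle mixing at room temperature. Next I'll centrifuge (15,000 × g, 45 minutes, 4°C), filter at 0.45 and 0.22 µm, load, and wash with Tris and salt. My gradient will run to 500 mM imidazole with 0.2% sarkosyl, which I'll dialyze away afterward.

The protein should stay folded, but few scaffolds have been tried. I'll therefore keep an untreated portion, blot both flow-throughs and washes, and compare fluorescence per mole. Light scattering after dialysis will tell me whether it has aggregated.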